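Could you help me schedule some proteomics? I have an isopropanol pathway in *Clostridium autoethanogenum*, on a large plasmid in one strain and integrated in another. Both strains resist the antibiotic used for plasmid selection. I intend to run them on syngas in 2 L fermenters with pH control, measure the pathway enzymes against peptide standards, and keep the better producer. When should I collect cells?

Most people would take one early exponential pellet and keep the strain with more enzyme, but that could hide a real difference. With the Hex#15 alcohol pathway in *C. ljungdahlii* on CO2/H2, plasmid and integrated strains can begin with similar totals and be nearly threefold apart by stationary phase. Your organism and pathway differ, so take that as a reason to check.

1. Follow optical density, pH and products in a pilot to find each strain's plateau.
2. Run triplicates side by side with identical gas supply, pH regime and antibiotic. Dosing only the plasmid strain would confound the comparison.
3. Collect 15–50 mL in early exponential phase and again as each strain enters stationary phase, taking more when cultures are thin.
4. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellets at −80 °C. Save the supernatants.
5. Compare pathway and operon totals at both times, in nanograms per microgram of soluble protein.

Use those totals to help interpret production, and keep the strain with more isopropanol once titers level off.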